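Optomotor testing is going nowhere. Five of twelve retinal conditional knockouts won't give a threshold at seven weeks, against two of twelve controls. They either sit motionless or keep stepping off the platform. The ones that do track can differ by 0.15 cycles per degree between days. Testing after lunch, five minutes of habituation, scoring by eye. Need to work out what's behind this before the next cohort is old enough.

I'd suspect the testing conditions first, because controls fail too, and repeat thresholds should agree within roughly 0.05 cycles per degree. Five versus two out of twelve doesn't establish a genotype difference.

Freezing and stepping off suggest unsettled or sleepy mice. Handle them and give them five to ten minutes on the platform daily for three days. Test in the first few hours after lights-on, following 30 minutes in the room, and keep sessions to about 15 minutes. Present gratings only when the mouse is settled, tapping gently to rouse it.

Scoring is the next suspect. Start at full contrast, 12 degrees per second and about 0.1 cycles per degree, keeping the stimulus centered on the head if your rig is virtual. Return to that easy grating after misses to check attention, and have two blinded people score videos that include stationary trials.

Try this on six current controls for three days, aiming for a stable 0.35 to 0.4, then retest the knockouts. Calm animals that still ignore the easy grating may really see poorly, so check for cloudy eyes and run photopic and scotopic ERGs. Report them as nontrackers, and if retinal function is badly reduced, test the next cohort at four weeks. If controls remain erratic, check screen luminance and move to automated head tracking.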